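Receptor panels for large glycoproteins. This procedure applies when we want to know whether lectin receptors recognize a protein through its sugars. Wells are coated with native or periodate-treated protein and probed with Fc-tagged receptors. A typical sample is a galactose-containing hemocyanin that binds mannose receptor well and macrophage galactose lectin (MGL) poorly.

Poor MGL binding despite the presence of galactose suggests buried ligands.

1. Predict each receptor separately, because periodate damages outer sugars but spares residues without vicinal diols. Expect mannose receptor binding to fall and MGL binding to rise.
2. Add mock-treated and PNGase F-treated samples for comparison. Digestion should leave MGL binding about unchanged.
3. Titrate periodate, because unmasking is unproven and the direction may depend on dose.
4. Challenge any gain with EDTA and competing sugar, since oxidized protein can still bind through glycans.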